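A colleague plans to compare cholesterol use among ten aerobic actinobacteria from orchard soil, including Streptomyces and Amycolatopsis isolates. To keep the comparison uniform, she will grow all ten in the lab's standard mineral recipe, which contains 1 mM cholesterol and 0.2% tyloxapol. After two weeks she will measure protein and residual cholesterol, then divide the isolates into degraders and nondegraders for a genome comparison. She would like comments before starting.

The standard recipe makes a reasonable first pass, but it cannot define the nondegrader group. Tyloxapol enables cholesterol metabolism in some actinobacteria, whereas others require methyl-β-cyclodextrin. Treating all ten alike could put capable strains on the wrong side of the genome comparison.

The principal revision is a follow-up for every negative. She should retest each in two further media, one with 0.5–1.5% methyl-β-cyclodextrin in place of tyloxapol and one with neither. Isolates that remain inactive should then receive an additional organic substrate in each of the three media, because cholesterol removal sometimes takes both a supplement and a carrier. Isolates with a repeatable, controlled positive on the first pass need no follow-up.

Several smaller provisions will make the results interpretable. The carrier concentrations are not proven optima, so she should try them on each isolate with a substrate it already uses and reduce any that depress growth. All cultures should be duplicated and accompanied by uninoculated and cholesterol-free versions of the same medium. Cholesterol and metabolites should be extracted from the full culture, so that material caught in clumps of cells is recovered.

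She should also separate two claims. Removal in a supplemented flask supports metabolism. Growth on cholesterol is supported only when an unsupplemented culture removes it and accumulates more protein than its cholesterol-free counterpart, which allows for possible feeding on the carrier.

Is the revised plan certain to find every degrader? No. Trying both carriers does recover activity that one condition misses, but some bacteria that degrade other steroids stay negative on cholesterol despite changes in conditions. A persistent negative cannot tell her whether the ability is absent or its requirements are still unmet.

She should proceed with the retests included, and name her second group "cholesterol metabolism not detected," with the six conditions stated beside it.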